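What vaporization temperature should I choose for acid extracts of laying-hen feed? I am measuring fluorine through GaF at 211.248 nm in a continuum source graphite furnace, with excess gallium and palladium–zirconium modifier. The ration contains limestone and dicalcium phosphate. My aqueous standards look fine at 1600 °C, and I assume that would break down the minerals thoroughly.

Start near 1300 °C, where GaF already forms efficiently. At 1600 °C, calcium can cut recovery by about a fifth, probably by taking fluorine as CaF, while phosphate's overlapping spectrum adds more false signal. Aqueous standards reveal neither error.

Scan a standard and a feed extract from 1000 to 1600 °C, and work just above the temperature giving maximum signal. The error sizes are only loosely established, so check recovery with and without your calcium and phosphate levels. Dilute further if phosphate structure remains in the spectrum.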